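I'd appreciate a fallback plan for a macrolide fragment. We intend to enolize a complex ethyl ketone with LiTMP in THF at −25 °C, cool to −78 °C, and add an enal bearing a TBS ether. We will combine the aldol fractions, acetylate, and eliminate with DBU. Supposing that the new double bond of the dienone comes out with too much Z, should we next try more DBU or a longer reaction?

Both ideas act on the step where the defect becomes visible, although that step receives a mixture made earlier. When the members of a mixture react with unequal selectivity, pushing them harder may just deliver the same ratio. The useful variable is then the one that determined the mixture.

For you, that means looking at how the aldol diastereomers form. At −25 °C, the enolate probably changes in geometry or aggregation, giving adducts that yield more Z, though nobody has established this mechanism. An elimination screen could consume your fragment without touching the source.

I would repeat the aldol colder, because enolization temperature can set the E/Z ratio in this sequence. Above −30 °C, allow for about 3:1. That figure applies to a saturated aldehyde and is only a planning estimate for yours, but the cold procedure does work with an enal.

On a small scale, add LiTMP (2 equivalents) at −78 °C and wait 30 minutes. Let the solution itself reach only −50 °C for 20 minutes, then recool and add the enal (1.5 equivalents). Run your original conditions alongside, and judge neither until both have been through elimination. Then compare the crude β-vinyl integrals, looking for the E dienone near δ 7.0.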